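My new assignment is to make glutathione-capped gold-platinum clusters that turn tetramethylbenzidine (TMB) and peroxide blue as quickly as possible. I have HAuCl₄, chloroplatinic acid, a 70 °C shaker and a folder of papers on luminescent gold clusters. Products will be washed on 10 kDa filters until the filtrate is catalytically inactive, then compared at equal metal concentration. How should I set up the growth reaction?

Leftover metal salts could mimic cluster activity, but washing to an inactive filtrate deals with that. I'm more concerned that all my starting recipes were selected for a different output. If I copy one, I also copy whatever its authors could afford to leave uncontrolled, and that may govern the output I need.

With two acidic precursors, doing nothing means growing in acid. I could spend weeks adjusting metal ratios among uniformly sluggish products.

For gold alone with glutathione, growth at pH 10 gives some 30 times the TMB rate obtained at the natural pH of 2, without much change in size or ligand content. The explanation is unsettled, and platinum could shift the preference, so for the alloy this is only a lead.

I'll begin with 2 mM total metal and 3 mM glutathione. One tube stays unadjusted, and the others get NaOH to pH 6, 8, 10 and 11 before 24 hours of heating. After washing, I'll assay them all at pH 3 and choose by blank-corrected initial slope at 652 nm.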